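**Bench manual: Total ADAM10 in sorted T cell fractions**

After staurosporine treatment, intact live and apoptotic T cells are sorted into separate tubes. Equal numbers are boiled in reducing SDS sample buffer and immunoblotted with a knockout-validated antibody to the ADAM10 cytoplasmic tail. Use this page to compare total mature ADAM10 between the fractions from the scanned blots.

Apoptosis can mislead when intact cells are stained with clone 11G2, whose epitope probably becomes hidden against phosphatidylserine-bearing membrane. These samples are denatured and probed at the tail, so routine densitometry applies.

1. Choose an exposure within the linear range, because saturation compresses differences.
2. Measure the mature band and subtract local background, keeping the larger precursor out of the measurement.
3. Inspect a total-protein stain, because uneven loading or transfer distorts comparisons.
4. Divide the apoptotic value by the live value for each independent sort to obtain relative total mature ADAM10.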